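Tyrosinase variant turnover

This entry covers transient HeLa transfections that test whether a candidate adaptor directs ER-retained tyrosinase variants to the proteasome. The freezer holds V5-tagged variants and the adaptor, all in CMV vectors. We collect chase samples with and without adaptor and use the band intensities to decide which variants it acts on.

1. Reclone tyrosinase under a weaker promoter, such as SFFV U3. CMV-driven substrate can persist despite adaptor binding, probably by overloading cellular disposal factors.

2. Fix the tyrosinase dose first, using the lowest reliably measurable amount at constant total DNA. This leaves the most spare capacity.

3. Adjust the CMV adaptor afterwards, because extra adaptor cannot substitute for those factors.

4. Check that the proportion surviving has levelled off across your lowest tyrosinase doses. Evidence for this precaution comes from another substrate family, so retain any CMV setup that matches this plateau.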